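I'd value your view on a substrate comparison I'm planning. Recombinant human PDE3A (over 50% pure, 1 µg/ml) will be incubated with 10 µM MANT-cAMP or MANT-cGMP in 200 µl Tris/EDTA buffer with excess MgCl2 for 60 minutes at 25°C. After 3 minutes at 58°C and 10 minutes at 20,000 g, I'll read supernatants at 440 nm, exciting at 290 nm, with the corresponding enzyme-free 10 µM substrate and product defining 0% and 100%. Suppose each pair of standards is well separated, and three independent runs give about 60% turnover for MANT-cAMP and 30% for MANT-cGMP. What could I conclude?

Let's start with what the samples contain that the standards lack, which is protein. MANT fluorescence responds to its surroundings, so binding could distort the scale. But 1 µg/ml is roughly 10 nM enzyme against 10 µM nucleotide, so only about one molecule in a thousand can be bound. Even tenfold brightening would shift total fluorescence by about 1%. Tryptophan is excited at 290 nm but emits little at 440 nm, and this much protein absorbs negligibly. With well-separated standards, we can't get a 30-point gap that way. Each substrate also has its own calibration, which handles differences between the adenine and guanine compounds.

Next we can ask whether 58°C fully stops the reaction. If some enzyme survived, the extra 13 minutes or so could raise both turnovers modestly, but identical handling wouldn't create a twofold difference.

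Then we ask how far an endpoint represents a rate. At 60% conversion, the reaction may already be slowing. If the enzyme stays saturated, the rate ratio is about 2. If both reactions are first order, we compare 0.92 with 0.36 per hour, giving about 2.6. The ranking holds either way.

So we can conclude that the PDE3A preparation hydrolyses both analogues and converts about twice as much MANT-cAMP as MANT-cGMP under these conditions. That is 1.2 versus 0.6 nmol in an hour, or average rates of roughly 100 and 50 nmol per minute per mg of protein. The direction fits PDE3A's known faster turnover of cAMP. The figures apply to the labelled substrates at 10 µM, and we would need initial rates across a concentration series to compare their Km, maximal rate or catalytic efficiency.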